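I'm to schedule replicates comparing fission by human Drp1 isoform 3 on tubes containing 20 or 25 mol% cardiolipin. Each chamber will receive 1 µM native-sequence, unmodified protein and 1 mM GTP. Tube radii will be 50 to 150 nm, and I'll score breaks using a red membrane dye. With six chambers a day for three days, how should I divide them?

Overly wide tubes are the obvious worry, but ours fall below the 200 nm radius where cutting starts to decline.

Fluorescence assays can also mislead when a damaged, labeled enzyme is watched while its unlabeled companions do the work. Alexa 488 maleimide or GFP can impair Drp1, with mixed results among labs, so any fluorescent Drp1 needs checking alone for binding and lipid-stimulated GTPase activity. That problem requires a label on the protein, though. Mine is in the membrane, and there is only one Drp1 population.

I'll run three chambers of each composition daily, in randomized order, and compare the fraction of tubes cut at matched radii, treating chambers as replicates and days as blocks.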